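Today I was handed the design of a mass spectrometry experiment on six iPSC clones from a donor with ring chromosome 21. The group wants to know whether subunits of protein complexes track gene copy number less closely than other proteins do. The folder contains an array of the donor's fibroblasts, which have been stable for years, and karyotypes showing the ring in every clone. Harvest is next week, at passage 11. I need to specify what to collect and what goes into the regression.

My predictor has to describe the cells that we actually lyse, and nothing in this folder does. Rings can fragment or duplicate segments in iPSCs however well the fibroblasts behaved, and seeing a circle in a spread tells me little about its genes. Measuring protein does not change that. If a clone has regained two copies and I enter one, I could mistake normal abundance for buffering.

I will therefore have each of the six suspensions divided at harvest, with one portion for protein and another for a SNP copy-number array. After comparing the profiles with the donor's and correcting compression against known regions, I will calculate C = 2 × 2^L from each segment's log2 ratio L. That clone-specific value goes into the regression as a continuous number, with gains flagged.

I also need the heterozygosity tracks, since two entirely homozygous copies of chromosome 21 would point to ring loss and duplication of its partner. I will scan for extra chromosomes 12 and 17 too. If an array contradicts a karyotype, I will use the array, because it represents the same population as my lysate.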